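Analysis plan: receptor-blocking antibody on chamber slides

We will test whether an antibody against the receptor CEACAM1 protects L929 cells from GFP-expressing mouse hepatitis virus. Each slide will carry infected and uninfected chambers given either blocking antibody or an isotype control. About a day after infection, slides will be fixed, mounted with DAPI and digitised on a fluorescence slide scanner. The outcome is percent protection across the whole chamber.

The usual slide analysis detects nuclei, expands each into a cell outline and classifies it by GFP intensity. Its flaw here is that infected cells fuse, then lose GFP as they die. Syncytia that stay on the glass can be classified as negative, with no drop in nuclear count to warn us. Isotype chambers will probably be most affected, making the antibody seem weaker.

We will therefore proceed as follows.

1. Establish timing on these slides by following GFP, brightfield and a death marker, then fix no later than peak fluorescence.
2. Segment the DAPI scan, relaxing any maximum-size or debris filter that removes nuclear clumps.
3. Create a GFP mask, with its threshold taken from uninfected chambers.
4. Create a separate syncytium mask using only DAPI. This is the step that recovers the missed infection. Join nuclei lying close together and retain groups above a minimum size. Choose both cutoffs to match manually outlined syncytia, including nonfluorescent ones, while leaving equally dense uninfected regions almost empty.
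5. Tabulate nuclear count, GFP area, syncytium count and syncytium area per square millimetre scanned. Area matters because two merging syncytia become one object.
6. Divide the number of nuclei in either mask, counted once, by all nuclei. Substitute DAPI area throughout if the scanner cannot resolve clustered nuclei.
7. Calculate protection for each infection measure as 100 × (isotype − antibody) / (isotype − uninfected), using control means from the same slide.

Evidence for GFP loss comes from one virus and cell line, and its extent on our slides is unknown. Mask overlays will give the proportion of dark syncytia in each group. Uninfected antibody chambers will control for clumping, and remdesivir chambers should show the expected pattern of less GFP, fewer syncytia and preserved nuclei. Cells washed off during mounting cannot be recovered by either mask.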